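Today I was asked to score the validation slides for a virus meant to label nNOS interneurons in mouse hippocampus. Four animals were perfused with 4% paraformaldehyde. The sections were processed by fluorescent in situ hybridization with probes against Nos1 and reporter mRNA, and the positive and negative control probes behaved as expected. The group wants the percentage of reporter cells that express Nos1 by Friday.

Does the fixative matter here? It would if I were detecting nNOS protein with an antibody, because 4% paraformaldehyde can hide it, probably by masking epitopes. That is when brief 1% fixation earns its trouble. These slides use RNA probes, though, so no nNOS epitope is involved, and 4% is standard for the assay. I'll score them as usual, setting the threshold from the negative probe and calculating 100 × double-positive cells / all reporter-positive cells for each mouse. I'll describe the result as transcript overlap.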